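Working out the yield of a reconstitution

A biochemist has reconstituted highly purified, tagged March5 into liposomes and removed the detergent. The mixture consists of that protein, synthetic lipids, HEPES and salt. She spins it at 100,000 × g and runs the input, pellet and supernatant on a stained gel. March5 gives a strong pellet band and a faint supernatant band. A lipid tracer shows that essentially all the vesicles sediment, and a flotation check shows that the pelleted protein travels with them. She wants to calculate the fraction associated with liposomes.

The calculation follows from conservation of protein, provided that the separation reflects the state of interest. That condition can fail for March5 in cell homogenates, where a substantial amount may leave mitochondria after lysis. Extraction by the ATPase p97 is the proposed explanation, and it is the reason for trying NMS-873 in lysis buffers. This tube holds only purified protein, lipid and buffer. It has no p97, ATP or cytosol, and there is no earlier location in a cell to reconstruct. The inhibitor would have no target, so the usual pelleting calculation is appropriate.

1. Let B be the amount of March5 associated with vesicles and U the amount left unassociated. The input contains B + U.

2. Assign each amount to a fraction. The tracer shows that the vesicles reach the pellet, and flotation argues against free aggregates there. The pellet therefore represents B, and the supernatant represents U.

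3. Relate bands to amounts. If a proportion p of the resuspended pellet was loaded, its background-corrected intensity is P = cpB, where c is the staining response in the linear range. Loading a proportion s of the supernatant gives S = csU.

4. Rearrange these expressions to obtain B = P/(cp) and U = S/(cs).

5. Form the ratio B/(B + U). Both bands contain the same protein on the same gel, so c cancels, leaving (P/p)/(P/p + S/s). With equal proportions loaded, this becomes P/(P + S).

6. Check recovery. If a proportion t of the input gave intensity T, then P/p + S/s should be close to T/t. A shortfall suggests loss on tubes or during transfer.

She can report the ratio from step 5 as the liposome-associated fraction and read the faint supernatant band as unincorporated protein. As with any pelleting assay, the number measures association and leaves orientation and folding undetermined.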